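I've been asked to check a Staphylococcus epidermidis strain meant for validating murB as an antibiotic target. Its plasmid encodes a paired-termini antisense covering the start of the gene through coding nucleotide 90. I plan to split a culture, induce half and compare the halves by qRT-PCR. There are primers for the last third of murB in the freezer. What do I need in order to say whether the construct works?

First I'll order a pair that crosses the antisense boundary, with one primer around +25 and the other around +160. The antisense and plasmid lack that second site, so they can't amplify exponentially. The freezer primers alone could fool me: with yycF in this species, binding-site signal can plunge about a hundredfold while downstream signal hardly budges. Seeing that with murB is only a bet, especially as labs don't all get the same answer, so I'll run both pairs.

One suspicion is that the message gets clipped and its tail lingers. Another is that it stays whole, with antisense jamming translation and my reactions. I'll pool induced and uninduced RNA 1:1 before reverse transcription and assay both positions. A pool far under the linear average means interference.

I also want plasmid-only and empty-vector controls, early and late harvests, and assays for any later operon genes. Each amplicon gets its own 2^(−ΔΔCt).

Given interference, or no drop anywhere, I'll turn to protein or activity. Otherwise, I'll make the call from the boundary pair.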